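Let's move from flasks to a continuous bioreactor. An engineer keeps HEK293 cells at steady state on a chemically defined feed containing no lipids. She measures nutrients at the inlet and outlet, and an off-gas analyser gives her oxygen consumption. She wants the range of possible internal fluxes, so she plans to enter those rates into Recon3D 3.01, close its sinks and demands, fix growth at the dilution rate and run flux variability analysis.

Her problem will be infeasible, however good her measurements. Growth requires three stand-in acyl groups that this model cannot build, and closing sinks removes the triglyceride source that concealed this. Reopening it would contaminate her carbon balance.

She should first add a reversible cytosolic reaction turning one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. Next, she lets Rtotal-CoA interconvert with both Rtotal2-CoA and Rtotal3-CoA. Equal shares are only her starting assumption, and she must verify that all four donors can be made, because one blocked donor stops everything.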